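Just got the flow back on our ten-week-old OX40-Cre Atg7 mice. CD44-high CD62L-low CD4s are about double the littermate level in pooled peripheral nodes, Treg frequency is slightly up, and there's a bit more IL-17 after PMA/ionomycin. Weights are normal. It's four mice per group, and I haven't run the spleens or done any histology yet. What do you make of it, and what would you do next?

My best bet is an early, mild failure of Treg control. OX40-Cre deletes in most Tregs as well as activated conventional CD4 cells, and Tregs need autophagy for survival and stability. A slightly higher frequency does not exclude this, since impaired Tregs often expand with inflammation. An effect within conventional cells is possible, but Atg7 loss usually handicaps them. This driver also recombines in epidermis and hair follicles, so your nodes could instead be responding to altered skin. With four per group, I would provisionally believe the doubling and treat the other changes as leads.

Start with the files you have. Gate out Foxp3-positive cells before scoring CD44 and CD62L, compare Foxp3 and CD25 intensity, and express IL-17 within the CD44-high population, since more memory cells alone could explain the rise. If Foxp3 was in the cytokine panel, see whether Tregs are making it. Calculate absolute numbers if you can, because losing naive cells also inflates the memory percentage.

Next, repeat with six to eight sex-matched mice per group, taking spleen, skin-draining nodes, mesenteric nodes and colon separately. Include counts, Ki-67, a viability dye, IFN-gamma and CD8 activation. Activated CD8 cells, which are largely spared by this Cre, would fit a regulatory defect, especially in the spleen. Add some Cre-positive mice without floxed alleles, as the knock-in disrupts one OX40 copy, and check deletion in sorted Tregs, memory cells, naive cells and keratinocytes.

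Fix colon, lung, liver and skin from the same animals, and bank serum. If activation is confined to skin-draining nodes, suspect the skin and look closely at its histology. Start ageing a cohort to six months or more with weekly weights, as normal weight at ten weeks says little about later disease.

If the result holds, make 50:50 marrow chimeras with congenic wild-type cells in Cre-negative hosts and read them at eight to twelve weeks. Include a group given only mutant marrow, ideally using Rag-deficient hosts throughout so that surviving host Tregs cannot mask the effect. Activation in that group that is corrected in the mixed chimeras would support defective regulation, whereas persistence only in mutant conventional cells would indicate an intrinsic effect. If neither group shows it, test the skin's contribution by putting wild-type marrow into mutant and control hosts.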